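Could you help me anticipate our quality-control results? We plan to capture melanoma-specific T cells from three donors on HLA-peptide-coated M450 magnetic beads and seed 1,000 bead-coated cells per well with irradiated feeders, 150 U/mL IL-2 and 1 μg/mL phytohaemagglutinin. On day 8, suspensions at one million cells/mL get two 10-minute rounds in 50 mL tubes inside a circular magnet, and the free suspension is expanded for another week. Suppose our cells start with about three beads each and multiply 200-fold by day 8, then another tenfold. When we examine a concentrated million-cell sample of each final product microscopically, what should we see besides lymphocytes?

Residual beads are the main concern, since they are not meant for injection and do not degrade in culture. Each well starts with about 3,000 attached beads and yields 200,000 cells by day 8, equivalent to two million at the end. Beads do not multiply, so even with no removal there would be only about 1,500 per million final cells. Dilution alone would nevertheless leave a visible number, so the result depends on the magnet.

Conditions favour efficient removal. After seven or eight doublings, the beads have mostly been shed or remain on a very small minority of cells. M450 beads are 4.5 µm across and strongly attracted, and a cell still carrying one is pulled to the wall too, so attachment costs a few cells without protecting the bead. Ten minutes in a dilute suspension should suffice with a magnet designed for these tubes. As a rough estimate, 99% removal per round would leave 0.15 beads per million final cells. Leaving 15 would require each round to miss 10%, which would suggest poor tube placement or disturbance of the wall during transfer.

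Free beads retained during sorting could raise the starting load beyond three per cell. Even a tenfold excess, however, would leave only one or two per sample at the same efficiency. Feeders are another possible contaminant, but irradiated cells cannot expand, most disintegrate over two weeks, and any survivors are heavily diluted.

The samples should therefore show essentially nothing besides activated lymphocytes, apart from a little debris and some dead cells. Most likely there will be no beads, or at most an occasional one. A control spiked with a few beads would confirm that the concentration step retains these uniform brown spheres, and a negative result should be reported as none detected per million cells.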